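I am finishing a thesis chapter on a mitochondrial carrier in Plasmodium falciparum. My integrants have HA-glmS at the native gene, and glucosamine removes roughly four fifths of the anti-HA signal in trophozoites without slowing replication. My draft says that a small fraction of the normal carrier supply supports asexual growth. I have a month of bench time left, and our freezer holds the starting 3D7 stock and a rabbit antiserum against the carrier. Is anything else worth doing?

Thaw the 3D7 and compare it with your integrants using the antiserum, which can detect the carrier in both. Integration alone can alter expression, and losing four fifths of a fourfold starting level would leave 80% of normal.

Run each line with and without glucosamine in three biological replicates, blotting stage-matched trophozoites and tracking replication over three cycles. After correcting for loading, express every band as a fraction of untreated 3D7. Keep your sentence only if treated integrants fall far below that reference and still replicate like the parent.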